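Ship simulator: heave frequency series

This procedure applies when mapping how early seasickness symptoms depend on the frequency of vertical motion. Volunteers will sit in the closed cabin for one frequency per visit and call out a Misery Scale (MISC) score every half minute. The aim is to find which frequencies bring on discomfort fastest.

1. Obtain consent for possible vomiting, and stock bags and wipes. In repeated blindfolded fore-and-aft rides, about a quarter of people sometime retch or vomit within 30 seconds of stopping at 6, nominally mild nausea. The risk in heave is uncertain.
2. Ask about nausea with every score, and observe pilot riders for five minutes afterward, to check how scores match symptoms here.
3. Since early symptoms suffice, try a lower limit, although its benefit is unconfirmed. End heave at 4 or above, or at any nausea.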